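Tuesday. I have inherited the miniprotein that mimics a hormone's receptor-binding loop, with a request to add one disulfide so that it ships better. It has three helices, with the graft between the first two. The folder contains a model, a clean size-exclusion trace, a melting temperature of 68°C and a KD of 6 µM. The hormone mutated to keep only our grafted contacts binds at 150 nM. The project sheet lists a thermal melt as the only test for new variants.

My first thought is to tuck the bond far from the loop and carry over the old KD. But we are fortyfold weaker than those contacts should allow. If apparent KD = intrinsic KD / f, perhaps only a few percent of molecules have the binding shape. Melting at 68°C doesn't exclude that, because splayed helices are still helices.

So the supposedly harmless site could matter most. Fastening the far ends of helices one and two might swing the loop into place, gaining over tenfold and beating anything next to it. There is little evidence on how often that happens, so I need alternatives too.

I'll search the full model for Cβ separations of 3.5–4.5 Å with χ3 near ±90°, avoiding contacts and loop-shaping residues. I'll order the far-end pair, a junction pair and a pair from the loop to helix three.

I'm also adding binding to the project sheet for every variant and the parent. I'll scout 5 nM to 50 µM, then run individual twofold series with long dissociations. Once dimers are excluded, I'll choose on KD and off-rate, with 150 nM as my benchmark.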